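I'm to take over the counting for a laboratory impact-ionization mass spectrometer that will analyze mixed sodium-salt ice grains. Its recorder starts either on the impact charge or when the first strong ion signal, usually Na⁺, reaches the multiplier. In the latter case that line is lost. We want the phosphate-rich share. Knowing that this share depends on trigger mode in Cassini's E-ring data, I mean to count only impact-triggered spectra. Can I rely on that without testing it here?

No. Restricting has not been shown to be more accurate even for Cassini. It could help if phosphate-rich spectra go unrecognized without Na⁺, but it would inflate the share if those grains trigger on impact more readily.

A recorder like ours could give mode-dependent shares, so I'll begin by tabulating subtype against mode. Similar shares would let me use the whole salt-rich class.

If phosphate gathers in the impact-triggered group, I'll cut those traces just after Na⁺ and have them reclassified blind. Equal survival of the subtypes means keeping the whole class. If mainly phosphate-rich traces are lost, restriction is the first thing to try, followed by a search for phosphate peaks in ion-triggered spectra left outside the class.

With N impact-triggered salt-rich spectra making up a fraction f of the class, and a phosphate-rich fraction p among them, finding about pN(1−f)/f would support restriction. Finding none would favor the whole class.

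I'll schedule that test, report both shares whichever wins, and draw the conclusions that survive both.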